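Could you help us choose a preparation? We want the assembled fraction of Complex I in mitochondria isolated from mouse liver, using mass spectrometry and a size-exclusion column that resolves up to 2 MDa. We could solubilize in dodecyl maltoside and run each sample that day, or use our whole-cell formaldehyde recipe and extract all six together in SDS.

People often fear losing so large a complex in the void, but at about 1 MDa it falls within your column's range.

I would think harder about solubilization, since a step that releases material can also undo attachments you need. Protease harvesting of heart cell cultures probably strips the dish's coating, making productive tissue seem spent. Similarly, SDS would dissolve both your membranes and any unlinked subunit contacts, understating assembly.

Take the dodecyl maltoside route, keeping everything cold. In whole human cells, even 6% formaldehyde for 30 minutes leaves this matrix-facing complex mostly monomeric in SDS, probably underlinked, while many cytosolic complexes hold. Isolated mitochondria may differ, so fixation needs validating there. Before batching anything, process one preparation both ways, and divide each subunit's apparent mass by its monomer mass. If ratios approach one only in the fixed half, stay with native runs.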